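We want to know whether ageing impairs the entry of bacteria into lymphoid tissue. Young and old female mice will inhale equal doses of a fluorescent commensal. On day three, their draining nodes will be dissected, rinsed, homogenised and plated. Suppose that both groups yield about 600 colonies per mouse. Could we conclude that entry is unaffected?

The question concerns an interior, while the measurement covers everything collected. Whatever clings to a structure through its isolation gets credited to its contents. Purified photosynthetic complexes, for example, retain unequal amounts of loose pigment, which can pass for a difference in their built-in pigments.

A dissected node brings along its capsule and lymphatic vessels, where drained bacteria can lodge despite rinsing. Both counts may therefore overstate entry, and similar external loads could conceal a real defect in old mice.

The conclusion would be unsafe. Homogenates can give hundreds to a thousand colonies with almost no bacteria in lymphoid tissue, although that range rests on one species. Keep the cultures for viability, and allocate extra mice of each age to imaging. Leave their nodes untrimmed, cut 10 µm sections at several depths, and stain B220, CD3 and nuclei. Scan whole sections, assigning each intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Compare the ages by the numbers and fractions in those last two zones.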